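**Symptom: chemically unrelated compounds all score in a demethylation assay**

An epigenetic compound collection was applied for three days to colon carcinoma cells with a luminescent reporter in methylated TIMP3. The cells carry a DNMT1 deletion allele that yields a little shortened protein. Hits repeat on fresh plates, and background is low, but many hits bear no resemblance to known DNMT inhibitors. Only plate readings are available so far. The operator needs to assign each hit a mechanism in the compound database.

Hit lists like this arise when a reporter can be switched on by two routes. Some compounds remove DNA methylation. Others inhibit EZH2, EED or class I HDACs, which in a truncated DNMT1 hypomorph can be enough to lift expression by an order of magnitude or more with methylation untouched. The likely reason is that the residual protein still methylates DNA but is a poor scaffold for repressors. Low background cannot exclude this state, and light output cannot separate the routes.

**Review the line.** Determine how far protein abundance has fallen and whether the deletion removes partner-binding regions.

**Set expectations for both readouts.** A DNMT1 inhibitor should demethylate the promoter and may induce a hundredfold or more. An EZH2 inhibitor should induce clearly but less, without demethylation.

**Measure reference responses.** Treat hypomorphic and parental cells for 72 hours with a dilution series of each inhibitor class alone. Use decitabine for DNMT1, and begin near 1 µM for tazemetostat and 300 nM for mocetinostat. Express each reading as a ratio to that line's vehicle reading. Histone-directed drugs should have only slight to moderate effects in the parent.

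**Let the DNA decide the annotation.** Bisulfite-sequence the TIMP3 promoter from hit-treated and vehicle-treated cells. Enter "hypomethylating" only where methylation falls. Where it holds steady, enter "probable chromatin-mediated derepression."

**Corroborate the second group.** Measure several methylated genes by qPCR and perform promoter ChIP. Look for reduced H3K27me3 with EZH2 inhibition or increased H3K27ac with HDAC inhibition, with larger shifts than in parental cells.

**Add selectivity if needed.** A counterscreen in UHRF1-hypomorphic reporter cells should favor true demethylating agents.

These expectations rest on a single truncated allele in a single background, and magnitudes vary with locus and reporter. The scaffold model is unproven, but you can ask whether re-expressing full-length DNMT1 removes the extra hits.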